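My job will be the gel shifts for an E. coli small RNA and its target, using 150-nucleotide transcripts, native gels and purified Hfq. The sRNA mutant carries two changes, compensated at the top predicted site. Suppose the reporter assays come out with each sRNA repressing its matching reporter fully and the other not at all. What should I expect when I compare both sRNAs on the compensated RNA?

The usual fear, that pairing will fail without its chaperone, is covered by including Hfq.

What makes me pause is trusting a mutation to have broken only one thing, when shared parts often fail together. Mutants of ATG2A meant to stop lipid transfer between membranes can also hold those membranes together poorly. Likewise, an sRNA mutation can disrupt two target sites, so that compensating one fails to rescue.

For that to mislead me, something needed for repression must remain broken. Yet on this premise, one repair restores full repression and also shuts out the wild-type sRNA. A clean single-site switch establishes pairing without further constructs.

I'll transcribe the existing compensated target and titrate both sRNAs against it under identical conditions. The mutant sRNA should shift it at lower concentrations than the wild type does.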